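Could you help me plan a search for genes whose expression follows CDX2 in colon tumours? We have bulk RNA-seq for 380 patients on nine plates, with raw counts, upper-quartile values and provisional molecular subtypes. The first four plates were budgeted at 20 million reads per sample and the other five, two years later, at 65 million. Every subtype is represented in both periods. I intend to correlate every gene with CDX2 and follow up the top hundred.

Run RUV-III with pseudo-replicates before you rank anything. Upper-quartile scaling suits only genes whose counts are proportional to library size, and many in tumours are not. It undercorrects those that climb faster and gives flat ones a downward trend. Across periods as different as yours, scaled data contain false partners and conceal real ones, probably because leftover trends inflate correlations when they run together and depress them when they oppose. A tidy PCA plot won't rule this out.

Start from log raw counts. Wherever a plate has at least two or three tumours of a subtype, average them, and treat that subtype's averages as replicates across plates. Your provisional labels will do unless they are mostly wrong. Where a plate has 12 or more of one subtype, you can additionally pair the average of its three largest libraries with that of its three smallest.

Choose control genes that carry unwanted variation but little biology. Remove enough factors to reduce gene-wise correlation with raw library size while keeping known subtype markers distinct. Then take your hundred CDX2 partners from the corrected values.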